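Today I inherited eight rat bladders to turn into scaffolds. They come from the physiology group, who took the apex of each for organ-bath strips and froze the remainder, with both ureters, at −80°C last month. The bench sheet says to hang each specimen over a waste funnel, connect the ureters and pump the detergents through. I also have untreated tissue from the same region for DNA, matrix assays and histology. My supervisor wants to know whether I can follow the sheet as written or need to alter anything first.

The thing that would make me alter it is a bladder that fills. When an intact one is fed through the ureters and empties only by the urethra, it distends, and the result tends to be a thin wall with more DNA and much less collagen and glycosaminoglycan. These specimens have already lost their apices, though. Fluid will drop out of that opening into the funnel, so there is nothing to fix and no reason to trim away more tissue. I will follow the sheet.

They are well past the minimum 24 hours in the freezer. I will thaw them at room temperature, put a 26-gauge needle in each ureter, and set the pump to 3 ml/min. A glance at startup will confirm steady dripping, and I can clear the opening if debris ever catches there. The sequence is 1% Triton X-100 for 6 hours, a 1-hour deionized water wash, and 1% SDS for 2 hours. That makes nine hours before the 24-hour deionized water rinse begins, so I need an early start.

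The first scaffolds get the routine checks against my untreated tissue, namely DNA, collagen, glycosaminoglycans, wall thickness and DAPI. I am hoping for sections free of nuclear material and for matrix and thickness close to the controls. SDS should last only as long as it takes to clear nuclei, but I have no reason to change the 2 hours before seeing slides.

I must remember to weigh a piece wet and again after drying. Dividing wet-weight DNA by (1 − water fraction) gives the figure to hold against the usual 50 ng/mg dry limit. If it is over, I will consider nuclease. An extract also has to be checked for cytotoxicity before any cells go on.

I will tell my supervisor that the sheet stands, and book the pump for Thursday.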